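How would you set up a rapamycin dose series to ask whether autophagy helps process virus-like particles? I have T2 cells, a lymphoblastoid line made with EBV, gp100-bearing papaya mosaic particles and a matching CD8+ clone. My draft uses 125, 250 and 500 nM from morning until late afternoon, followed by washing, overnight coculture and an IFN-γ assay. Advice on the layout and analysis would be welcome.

Put minimal gp100 peptide alongside the particles at each dose in both lines, with the antigens adjusted to give comparable responses below saturation. In these cells rapamycin reduces the IFN-γ elicited by either antigen despite thorough washing, while early survival, uptake and MHC-I appear fine. Peptide bypasses processing, so something common to both responses is probably suppressed, and particles alone would mislead you. Calculate drug divided by vehicle separately for each antigen, then compare those values directly. Follow up processing only if they differ in a way uptake doesn't explain.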